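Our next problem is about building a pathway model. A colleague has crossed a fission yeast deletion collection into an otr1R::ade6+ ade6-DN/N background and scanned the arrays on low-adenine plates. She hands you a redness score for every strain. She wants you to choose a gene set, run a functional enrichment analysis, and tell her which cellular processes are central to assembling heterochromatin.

Your answer is largely settled when you choose that set. Take strains scoring near clr4∆ in this same background. They'll be pink, because complete loss looks pink with ade6-DN/N, even though it looks practically white with ade6-m210. If you take only the palest tail, you may miss Clr4 itself and build your model around chaperones, transcription or pigment production. Those strains haven't lost more heterochromatin. Reports from different groups are mixed, so first have her plate the parent and matched clr4∆, and see where they really score.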